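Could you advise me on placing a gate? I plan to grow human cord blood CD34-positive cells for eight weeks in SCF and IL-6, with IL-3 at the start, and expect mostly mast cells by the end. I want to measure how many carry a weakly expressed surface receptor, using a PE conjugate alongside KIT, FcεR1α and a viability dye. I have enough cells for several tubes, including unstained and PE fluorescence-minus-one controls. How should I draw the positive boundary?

Draw it after comparing your fluorescence-minus-one (FMO) tube with a matched isotype tube. Mast cells in long-term mouse marrow cultures with IL-3 can bind antibodies nonspecifically and look dimly positive. That is a risk to check with your human cells and PE conjugate, and the FMO cannot check it because it lacks the antibody in question.

Treat three aliquots identically. Give one the full stain and leave the PE antibody out of the second. In the third, keep the other reagents and substitute a PE control of the same isotype and concentration. Use KIT and FcεR1α to identify the mast cells, then overlay their PE signals.

If the isotype stains above the FMO, put the boundary above its dim population. Confirm that cells known to carry your receptor still clear it, since a higher gate can lose weak true staining and the control may be more or less sticky than your antibody.

Keep the FMO boundary if the controls agree. Otherwise, report only the cells above the isotype boundary as positive.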